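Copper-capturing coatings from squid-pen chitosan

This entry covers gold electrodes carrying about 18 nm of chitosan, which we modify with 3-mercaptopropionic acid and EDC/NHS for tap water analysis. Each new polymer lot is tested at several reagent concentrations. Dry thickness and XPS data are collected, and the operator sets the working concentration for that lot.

The customary choice is the concentration giving the most sulfur, but this can reward a stripped electrode. Surplus thiol seems to dislodge chitosan by bonding to the gold beneath it.

1. Include buffer-only and EDC/NHS-only electrodes, and verify that complete mixtures are near pH 6.5, because acid also removes chitosan.
2. Fail electrodes thinner than the buffer-only control. The EDC/NHS control is a poor baseline because adducts thicken it.
3. Track Au 4f, because a rise alongside thinning indicates detachment. These are the earliest warnings and matter most.
4. Fail electrodes with an S 2p component near 162 eV, which is sulfur bonded to gold. It emerges late, so an electrode without it can still fail step 2.
5. For passing electrodes, calculate total sulfur × the 164 eV area fraction to exclude oxidized sulfur and buffer residue. Use the lowest concentration where this stops increasing.
6. Soak that coating under service conditions and remeasure it, because both film and thiol must last.

Evidence for the mechanism is indirect, so establish the limit from each lot's measurements.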